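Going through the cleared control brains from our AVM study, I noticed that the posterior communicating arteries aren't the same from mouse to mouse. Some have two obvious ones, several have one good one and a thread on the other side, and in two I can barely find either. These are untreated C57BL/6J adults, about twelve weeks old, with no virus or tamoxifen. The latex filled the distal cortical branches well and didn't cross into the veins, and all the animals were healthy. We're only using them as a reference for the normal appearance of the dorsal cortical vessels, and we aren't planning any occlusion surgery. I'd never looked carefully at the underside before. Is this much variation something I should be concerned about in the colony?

No, this is normal for C57BL/6J mice. The strain is well known for small or absent posterior communicating arteries, and they often differ between littermates and between the two sides of one brain. Your mix of two good vessels, one good vessel and barely any is what I'd expect from a healthy colony.

The variation matters mainly in occlusion experiments, where these arteries provide collateral flow between the carotid and vertebrobasilar circulations and so influence the extent of injury. It doesn't undermine your reference for the dorsal cortical vessels. Good distal filling without latex in the veins also suggests that the casts worked well and the differences are anatomical.

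Keep all the brains in your reference set, including the two with barely visible arteries, and carry on without changing the breeding. If you later see the same asymmetry in an AVM animal, remember that it may simply be background anatomy. A quick ventral photograph of these controls would be handy for that comparison.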